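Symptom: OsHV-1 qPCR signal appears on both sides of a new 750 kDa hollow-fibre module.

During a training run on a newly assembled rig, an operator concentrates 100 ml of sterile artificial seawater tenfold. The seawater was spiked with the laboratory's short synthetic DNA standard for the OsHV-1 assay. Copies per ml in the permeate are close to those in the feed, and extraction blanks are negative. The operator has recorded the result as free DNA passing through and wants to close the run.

Assessment: With infected tissue as the feed, that reading would be unsafe. These membranes can pass a few percent of the virus, enough to kill injected oysters about as readily as the feed, so the permeate would need an infectivity test. Here the only target added was a short synthetic DNA. No virions entered the rig, and such fragments are expected to cross a 750 kDa membrane.

Action: Accept the interpretation, clean the rig to prevent DNA carryover and close the run. Neither a tighter membrane nor an animal assay is needed.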